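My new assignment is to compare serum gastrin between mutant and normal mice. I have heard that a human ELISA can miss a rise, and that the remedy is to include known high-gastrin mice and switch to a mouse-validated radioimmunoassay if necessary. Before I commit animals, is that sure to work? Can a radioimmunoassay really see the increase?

I should include those mice and their controls, fasted and cold-handled just like my samples. Yes, that tests whether my kit sees a real rise, which previous use cannot guarantee. And yes, at least one mouse-validated radioimmunoassay detects the Kcnq1 knockout elevation that one human ELISA reportedly misses. It has not been shown to outperform ELISA on identical samples, so any replacement gets the same controls.

I will keep my kit if it separates them as expected. Otherwise, I will set its null aside and try the radioimmunoassay on reserved serum.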